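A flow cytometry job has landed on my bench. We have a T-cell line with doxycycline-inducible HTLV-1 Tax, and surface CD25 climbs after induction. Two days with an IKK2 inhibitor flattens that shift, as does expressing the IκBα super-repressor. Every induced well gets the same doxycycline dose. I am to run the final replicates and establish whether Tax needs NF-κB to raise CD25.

Equal doxycycline doesn't guarantee equal Tax. Either blockade can shorten the protein's life in T cells while transcription continues, so both could flatten CD25 for that reason alone. This isn't seen in every lab, and I'll check our line with a validated intracellular Tax stain.

If staining falls, I'll titrate doxycycline in unblocked cells and compare CD25 within narrow gates of equal Tax fluorescence, using levels where controls still respond. Less CD25 at the same Tax supports a downstream role for NF-κB. Overlapping values mean Tax depletion could be enough.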